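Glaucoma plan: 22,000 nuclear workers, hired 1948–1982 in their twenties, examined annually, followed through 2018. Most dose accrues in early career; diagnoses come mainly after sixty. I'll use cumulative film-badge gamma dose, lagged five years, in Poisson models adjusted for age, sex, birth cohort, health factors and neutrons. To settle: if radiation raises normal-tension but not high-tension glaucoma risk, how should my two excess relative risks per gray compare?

The two subtypes are separated by a threshold on a fluctuating measurement, usually an untreated intraocular pressure of 21 mmHg. Some cases will therefore be assigned to the wrong group, which could make the two dose responses look more alike.

To erase the contrast, that mixing would have to be extensive or strongly related to dose. Annual examinations give repeated opportunities to record pressure before treatment, on the same schedule for workers with high and low doses. Most dose also precedes diagnosis by decades, so there is little reason for it to influence how a pressure is read. Modest mixing would only narrow the gap. As a rough illustration, if the true normal-tension excess relative risk were 0.5 per Gy and a tenth of the baseline cases in each group belonged in the other, the estimates would be about 0.45 and 0.05. The pattern would survive.

The timing suits the analysis. By the ages when glaucoma appears, cumulative dose has largely stopped changing, so the five-year lag discards very little and its exact length hardly matters. Adjustment for age and birth cohort compares workers of similar age in similar diagnostic eras. Removing people from follow-up when they develop one subtype does not in itself create a dose response in the other, because the Poisson models estimate rates among those still at risk.

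**I should expect a positive excess relative risk per gray for normal-tension glaucoma and one near zero for high-tension glaucoma.** Pooling them would give an intermediate value, weighted roughly by their baseline shares of cases. I will report both estimates with confidence intervals and test the difference between the slopes directly, with the precision depending on the case numbers and spread of doses.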